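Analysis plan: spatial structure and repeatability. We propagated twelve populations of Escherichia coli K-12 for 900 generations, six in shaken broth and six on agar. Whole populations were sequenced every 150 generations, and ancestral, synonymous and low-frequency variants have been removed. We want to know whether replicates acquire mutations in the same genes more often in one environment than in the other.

We will calculate Jaccard similarity between replicates, J = |A∩B| / |A∪B|, from two versions of each population's gene set. One will use all mutations, and the other only mutations detected at two or more time points in that population. Genes hit fleetingly in one replicate enlarge only the union, so the environment with more of them looks less repeatable. Neither frequency cutoffs nor subtracting chance overlap prevents this. We will report both treatment differences, test them by permuting population labels, and base conclusions about lasting change on the repeatedly detected mutations.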